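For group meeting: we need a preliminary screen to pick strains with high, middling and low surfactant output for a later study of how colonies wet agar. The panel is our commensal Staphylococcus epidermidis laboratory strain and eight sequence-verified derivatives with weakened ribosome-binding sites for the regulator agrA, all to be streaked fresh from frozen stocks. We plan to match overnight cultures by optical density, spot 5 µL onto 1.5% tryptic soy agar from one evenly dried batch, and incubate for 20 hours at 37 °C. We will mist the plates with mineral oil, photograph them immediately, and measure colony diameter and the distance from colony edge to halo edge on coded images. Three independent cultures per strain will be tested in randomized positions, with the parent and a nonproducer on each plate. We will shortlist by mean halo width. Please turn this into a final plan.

We expect weaker AgrA translation to lower output of the phenol-soluble modulins, the likely surfactants here, so an oil halo is a sensible readout. Because agr feeds back on itself, the derivatives could cluster near on and off with few in between. That would be a property of the panel, though, and the individual cultures should show whether a middling mean is reproducible or an average of extremes.

Could colony size mislead us? A strong producer that spread over its own halo would be underrated, but S. epidermidis is nonmotile and should slide little on dried 1.5% agar. We are also matching inocula and recording diameter, so spreading or poor growth would be visible. Spontaneous agr mutants could pass for low producers, but fresh streaks and three independent cultures make it unlikely that one would decide a ranking.

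The medium itself might alter the oil droplets, which the nonproducer on each plate would reveal. Moisture and position effects are covered by the single batch, randomization and the parent, while immediate photography and coding limit drift and reader bias. Halo width probably will not scale linearly with the amount secreted, since it also depends on movement across the agar. Still, we need only three broad classes, and surface activity on agar is what the later study concerns.

We will run the screen as written. That means spotting 5 µL of density-matched overnight cultures, three per strain, in randomized positions with both controls on every plate, then incubating for 20 hours at 37 °C, misting and photographing at once. From the coded images we will measure diameter and halo width, and shortlist high, middling and low producers by mean halo width.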